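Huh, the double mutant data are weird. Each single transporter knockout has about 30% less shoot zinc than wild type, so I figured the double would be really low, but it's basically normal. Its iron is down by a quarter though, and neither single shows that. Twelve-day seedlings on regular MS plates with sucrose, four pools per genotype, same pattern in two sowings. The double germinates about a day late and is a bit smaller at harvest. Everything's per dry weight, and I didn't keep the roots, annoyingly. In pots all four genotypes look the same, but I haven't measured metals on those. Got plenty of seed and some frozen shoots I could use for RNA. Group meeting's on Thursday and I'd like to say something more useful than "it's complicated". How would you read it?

My best bet is compensation: losing both transporters triggers a zinc deficiency response that neither single sets off, restoring zinc at iron's expense. I'd consider three readings, in this order:

1. Backup uptake is induced, and interferes with iron uptake or delivery. Assuming Arabidopsis, run qPCR on your frozen shoots for ZIP4 and IRT3 (zinc deficiency), plus bHLH100 and FER1 (up and down, respectively, with low iron). Zinc markers peaking in the double would support this, though flat results wouldn't exclude a root response.
2. Iron is the primary defect. If the transporters redundantly supply iron, the double would induce IRT1, which also imports zinc. Expect strong iron deficiency markers, and zinc to fall when you add iron.
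3. Smaller, younger seedlings dilute their zinc less. If you know the numbers per pool, calculate zinc per shoot today. A slight size difference probably won't explain everything.

Sow now on normal, low-zinc and extra-iron plates, with another wild type set a day later as a stage control, and keep the roots for metals and RNA. Sample the pot plants too, since looking normal says little about their metals. If your MS is a premix, ask whether it contains citrate, a chelator that can lower seedling iron and may affect zinc differently between genotypes. If so, add MS made from individual salts, with and without that much citrate, to see whether your pattern depends on it.

On Thursday, I'd say: "The double reproducibly restores shoot zinc concentration but loses iron. I suspect compensatory uptake, and I'm testing which metal drives it."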